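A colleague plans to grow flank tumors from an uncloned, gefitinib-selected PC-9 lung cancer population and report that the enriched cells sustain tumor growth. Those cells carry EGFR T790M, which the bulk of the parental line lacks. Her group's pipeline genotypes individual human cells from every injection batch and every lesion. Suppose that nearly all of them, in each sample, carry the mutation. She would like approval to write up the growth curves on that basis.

The proposed attribution is sound. An uncloned selected population does deserve a second look, because it can retain its phenotype in culture while carrying a sizable remnant of cells genetically like the original line. That remnant can go on to make almost all the tumor tissue. A claim resting only on drug resistance in a dish would therefore leave the tumors' origin open.

Here the routine genotyping supplies the necessary evidence. T790M is heritable, it separates the enriched cells from the parental bulk, and it is scored both before injection and in each lesion. Restricting the count to human cells keeps mouse stroma from diluting it. With the mutation in nearly every cell at both ends of the experiment, the population she wants to credit is the one she recovers.

Cloning, barcoding or adding a DNA content assay would take time without changing that conclusion. She should present the mutant fractions alongside the growth curves so that readers can see the support. I recommend approving the write-up, with tumor growth credited to the enriched cells.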